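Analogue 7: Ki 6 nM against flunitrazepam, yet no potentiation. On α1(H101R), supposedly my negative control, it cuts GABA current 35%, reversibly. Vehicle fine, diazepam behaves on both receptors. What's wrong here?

Probably nothing is wrong with the experiment. My best bet is that analogue 7 potentiates through the benzodiazepine site and inhibits at a second site. On wild type the two would cancel, while H101R removes the potentiation and unmasks the inhibition. Suspect this especially if you used micromolar concentrations or the pendant phenyl carries a 4′ halogen.

To check, run analogue 7 from 1 nM to 10 µM on wild type with and without preapplied 3 µM flumazenil, normalising to time-matched GABA plus flumazenil and GABA controls respectively. Concentration-dependent inhibition appearing with flumazenil supports cancellation. With a Ki of 6 nM, your top concentrations may outcompete flumazenil, so add more if the inhibition fades there. You may also find potentiation alone at 30 to 100 nM, where you should then work.

The main alternative is a nearly silent ligand that becomes a negative modulator on the mutant. H101R is a negative control for diazepam and similar ligands, but it leaves a pocket that Ro 15-4513 and bretazenil still bind, though their efficacy shifts towards potentiation. Also check that you're at the same effective GABA level on both receptors, ideally each cell's EC10 to EC20, because a near-saturating dose on wild type would hide modulation in either direction.

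Run the curve on the mutant and on α1β2 without γ2 as well. Inhibition that persists without γ2 means another site, though losing it doesn't exclude one. On the mutant, flumazenil binds more weakly and can have its own effect, so test it alone first.

If both wild-type curves stay flat, apply 300 nM analogue 7 with 100 nM diazepam on wild type. A silent ligand should largely abolish the potentiation. Don't rely on this alone, because inhibition elsewhere also resembles antagonism.

If flumazenil reveals inhibition, report "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions". If both curves stay flat and the competition works, report a silent antagonist at α1 and use α1β2, if unaffected, as its negative control. Try α2, α3 and α5 before shelving it, since it may potentiate those.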